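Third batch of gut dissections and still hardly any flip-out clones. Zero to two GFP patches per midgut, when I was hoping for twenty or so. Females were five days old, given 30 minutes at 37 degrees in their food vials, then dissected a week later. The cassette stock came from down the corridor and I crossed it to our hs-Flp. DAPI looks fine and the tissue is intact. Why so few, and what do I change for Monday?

My best bet is that the flies never got hot enough. Food vials warm slowly, especially in an air incubator, so 30 minutes may give only a few minutes at temperature.

On Monday, transfer them to empty vials with a strip of damp paper, push the plugs down, and submerge in a 37°C water bath until the water is above the bottom of the plug. Check the bath with a thermometer. Run groups of about ten females at 30 minutes, 60 minutes, and two 60-minute shocks separated by a couple of hours on food, plus an unshocked control. Return them to yeasted food at 25°C with males, since mated, well-fed females have more active stem cells and make larger clones.

Dissect a few from each group after two or three days and the rest at seven. If the numbers rise with dose, you have your answer, and can pick the condition giving well-separated clones. If your present patches match the unshocked control, they were just background flipping.

If even the double shock fails, suspect the stocks. Your hs-Flp may be a weak insertion, or the borrowed cassette may flip poorly or be something other than you think. Get its full genotype, checking that it is a flip-out rather than a MARCM stock, and that you are selecting against the balancers. Set up two crosses now: your hs-Flp to a proven cassette, and their cassette to the hs-Flp they use, such as the strong hs-Flp122. Whichever fails identifies the stock to replace.

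The remaining possibility is that clones are there but faint, particularly if you rely on native GFP after fixation. Stain a few guts with anti-GFP and look for single cells as well as patches. Many single cells with few patches would mean that flipping works and stem cell division is low, so look to feeding and mating.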